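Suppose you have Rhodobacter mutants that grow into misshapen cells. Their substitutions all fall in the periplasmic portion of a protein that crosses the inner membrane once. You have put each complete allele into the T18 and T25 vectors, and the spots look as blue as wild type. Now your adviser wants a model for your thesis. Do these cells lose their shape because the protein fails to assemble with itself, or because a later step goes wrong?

Most people would trust the intact protein and blame a later step, but anchored fusions can stay blue despite real assembly defects. Before building your model, cut off the tail and membrane helix. Tag the whole periplasmic portion at its N-terminus and leave out any signal peptide. Yes, you want it in the cytoplasm! Mutate both partners and retest. If wild type is strongly blue and a stable mutant fades, assembly is back under suspicion. Experience with this trick is narrow, so confirm by crosslinking the intact protein in cells.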